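A hasty reader of unchanged spot counts would say that an inhibitor had failed to keep the protein parkin off damaged mitochondria. But some cells collect tagged parkin into one or two large spots, which shrink and dim under inhibition while their number holds steady.

DNA assembly invites a similar slip by another route. A clone with two identical vector copies and two unrelated inserts can seem to have one of each, because short reads merge the copies. In both cases, "one object" conceals how much is inside.

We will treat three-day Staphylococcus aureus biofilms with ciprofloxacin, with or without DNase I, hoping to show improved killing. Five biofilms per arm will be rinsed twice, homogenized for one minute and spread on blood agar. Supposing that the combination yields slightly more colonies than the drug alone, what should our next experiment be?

We too are counting objects without knowing their contents, so number need not follow amount.

| Case | Scored as one | Hidden quantity |
|---|---|---|
| Imaging | Spot | Parkin molecules |
| Assembly | Vector sequence | Vector copies |
| Plating | Colony | Living founder cells |

Particular to our case, the enzyme can break up clusters that outlast homogenization. This probably gives more colonies per survivor, so a helpful treatment could look harmful.

Higher counts cannot rule out benefit until that effect is assessed. Repeat with vehicle (V), enzyme (E), antibiotic (A) and combination (C) arms. Using mean log counts, a positive E − V suggests dispersal. A negative (C − A) − (E − V) supports extra killing, provided that dispersal inflates both pairs similarly. That assumption needs checking, so examine each homogenate microscopically. Where clumping differs, wash out the drug, validate gentle sonication across all arms, and recount once particle sizes match.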